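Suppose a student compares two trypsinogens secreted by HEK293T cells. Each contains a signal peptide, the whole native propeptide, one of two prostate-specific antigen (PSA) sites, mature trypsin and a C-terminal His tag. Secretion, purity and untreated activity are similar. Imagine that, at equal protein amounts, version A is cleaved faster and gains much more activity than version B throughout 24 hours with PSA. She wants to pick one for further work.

1. Where do these readings come from?

PSA cleavage releases active trypsin, so the rates reflect the site along with its accessibility and the protein's folding and purity.

2. When can the scaffold make a good site look weak, and does that apply?

This can happen when the new site replaces trypsinogen's acidic propeptide, and it calls for retesting with that segment restored. Both her constructs already carry it upstream.

3. What should she decide?

She should accept the comparison as measured and take version A forward.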